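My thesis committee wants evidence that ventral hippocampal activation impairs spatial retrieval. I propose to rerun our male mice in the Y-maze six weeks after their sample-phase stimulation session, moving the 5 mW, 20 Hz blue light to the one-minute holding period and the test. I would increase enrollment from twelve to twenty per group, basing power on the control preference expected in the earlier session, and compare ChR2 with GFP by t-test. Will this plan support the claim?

Carrying a control baseline forward is common practice, but it assumes that controls behave the same under the new schedule. These don't. Opsin-free mice show a preference with first-session sample light, yet score at chance with delay-and-test light in a repeat session. Light is the likely reason, and retesting a less likely one. With no preference to impair, twenty per group will support your claim no better than twelve.

Put the extra animals into a pilot. Give tethered, opsin-free mice the earlier session and six-week gap, then run your proposed schedule with the laser on or off, testing each group against 50% of goal-arm time.

If neither prefers the novel arm, troubleshoot the assay, tether or retesting and repeat both conditions. If only unlit mice do, try shielding the connector and implant, and pilot again to see whether it helps. If both clearly do, calculate power from the lit group's margin and proceed, checking final controls against chance too.

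Unless lit controls pass, offer your committee the first-session experiment and a claim about encoding.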